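# Comparing transgene mRNA in Chlamydomonas transformants

## Where unscreened pools mislead

When constructs integrate randomly into the Chlamydomonas nuclear genome, the resistant colonies are often mostly non-expressers. With about a third or fewer expressing, RT-qPCR on unscreened pools can show no clear difference between constructs whose luciferase activity differs roughly tenfold. Pooling the most active clones reveals the mRNA differences.

A possible but unproven cause is that non-expressers dilute the signal until only the highly sensitive, specific luciferase assay resolves the differences. Partial transcripts or residual genomic DNA could instead mask them, in which case other primers or cleaner RNA might help.

## How many clones express

Results differ between labs and constructs, with under 5% to about 80% of clones expressing. The PSAD or CA1 terminator can give more expressers than RPS29, and coupling expression to the selection marker does not guarantee a majority.

Check by assaying 96 random clones per construct against the untransformed parent. If most express for every construct, try unscreened pools, enriching if activity differs but mRNA does not. If only a minority express for any construct, enrich all of them. If none express, screen more and reconsider the reporter fusion. If you cannot screen, treat flat mRNA as inconclusive.

## Enriching for top expressers

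1. Pick equal numbers of random colonies, starting with about 160 per construct. Grow each in 200 µL TAP medium for three days.
2. For NanoLuc, mix 50 µL culture with 50 µL Nano-Glo reagent and read luminescence. Subtract the parent's signal and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm).
3. Expand the top five clones per construct, enlarging all screens equally if positives run short. Retest them, because expression can be lost.
4. Pool equal cell numbers and prepare DNase-treated RNA from about 3 × 10^7 cells.
5. Run RT-qPCR, requiring signal well clear of parental and no-reverse-transcriptase controls.
6. Calculate ΔCq as transgene Cq minus GBLP reference Cq. Subtract the control construct's ΔCq to get ΔΔCq. The fold change is 2^(−ΔΔCq).

For a population comparison, a workable approach is to measure luciferase in unscreened pools of over 1,000 colonies.

## Interpreting the fold change

The RT-qPCR warning rests on a single study in one strain, with intron variants of one reporter fusion. Whether it applies to other strains, other reporters or mostly expressing pools is not established.

Report enriched results as a comparison of top expressers, and give the fraction expressing separately. If activity differs but pooled mRNA looks flat, enrich before inferring a translational effect.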